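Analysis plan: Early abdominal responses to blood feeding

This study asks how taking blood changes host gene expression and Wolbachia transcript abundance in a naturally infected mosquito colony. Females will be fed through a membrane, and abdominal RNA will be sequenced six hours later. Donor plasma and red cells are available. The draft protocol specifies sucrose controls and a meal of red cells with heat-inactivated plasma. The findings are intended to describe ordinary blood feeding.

A quick comparison of the two drafted groups could wrongly conclude that Wolbachia is unresponsive to blood. Heating plasma can suppress the symbiont's response and alter host expression, so we will treat meal preparation as a factor.

Each donor's plasma will be divided into an unheated portion and a portion held at 56°C for 30 minutes, each mixed 1:1 with identical washed cells. We will record the anticoagulant and test hemolytic activity. Both meals will run alongside sucrose, with at least four pools of five abdomens each.

Libraries will be depleted of ribosomal RNA. Symbiont abundance will equal Wolbachia reads divided by host-mapped reads, multiplied by one million.

The primary contrast, for both host and symbiont, will be unheated meal versus sucrose. Unheated versus heated will estimate the heating effect, and heated versus sucrose will support statements about the processed meal only. All will carry confidence intervals. RT-qPCR will verify transcript changes, and DNA qPCR will assess bacterial numbers.

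Because prior evidence is limited, we will assume no effect size and set final replication from pilot variance.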